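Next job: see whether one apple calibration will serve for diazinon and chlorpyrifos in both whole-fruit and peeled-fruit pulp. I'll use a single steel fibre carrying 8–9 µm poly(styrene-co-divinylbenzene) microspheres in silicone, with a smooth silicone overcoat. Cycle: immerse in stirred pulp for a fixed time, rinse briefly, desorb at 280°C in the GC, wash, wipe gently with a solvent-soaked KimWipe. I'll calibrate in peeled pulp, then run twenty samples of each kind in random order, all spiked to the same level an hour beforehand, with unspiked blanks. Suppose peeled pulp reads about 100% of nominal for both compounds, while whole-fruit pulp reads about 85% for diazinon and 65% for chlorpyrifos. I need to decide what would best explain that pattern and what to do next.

Let's start with what the fibre samples. In a fixed-time immersion, uptake depends mainly on the freely dissolved pesticide and how quickly it reaches the coating. Whole-fruit pulp adds waxy cuticle, which competes for hydrophobic compounds. Chlorpyrifos has a log Kow of roughly 5, against roughly 3.5 to 4 for diazinon, so we expect peel to hold back more chlorpyrifos. That matches our pattern.

Could wiping be wearing away the coating? To explain a 35% shortfall, wear would have to be substantial and affect whole-fruit samples selectively. We have randomised the order on one fibre, so lasting wear or fouling would pull down both groups, yet peeled pulp stays at 100%. Gentle wiping of a smooth overcoat is therefore a poor explanation. We can plot response against run order to confirm that.

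Could peel instead degrade the pesticides, or slow transport by thickening the pulp? Losing a third of the chlorpyrifos within an hour in acidic apple pulp is unlikely. Slower transport could contribute, but should affect these similarly sized molecules to a similar extent, so it does not readily explain the extra chlorpyrifos loss.

Our best explanation is partitioning into peel wax and solids, and the peeled-pulp calibration will not serve for both materials as it stands. It would underestimate whole-fruit concentrations by about 15% for diazinon and 35% for chlorpyrifos. Next we should calibrate separately in whole-fruit pulp, or use standard addition where peel content varies. If we want a single curve, we can add an isotope-labelled internal standard for each pesticide, assuming mass spectrometric detection, let it equilibrate with the pulp, and validate in both matrices. Adding increasing amounts of peel to peeled pulp would test the explanation directly: both responses should fall, with chlorpyrifos falling faster.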